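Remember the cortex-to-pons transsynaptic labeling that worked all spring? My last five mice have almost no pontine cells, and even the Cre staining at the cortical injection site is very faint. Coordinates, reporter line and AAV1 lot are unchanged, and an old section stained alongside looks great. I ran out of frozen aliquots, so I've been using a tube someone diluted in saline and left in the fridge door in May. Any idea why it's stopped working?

The fridge tube is almost certainly the culprit. Transsynaptic spread needs a lot of AAV1, usually around 10^13 vg/mL, and faint Cre in cortex with a good staining control says that little active virus went in. In order of likelihood, I'd consider these causes.

1. The dilution alone may be enough, since even a few fold can sharply reduce spread. Use undiluted stock.
2. Storage probably cost you more, because dilute AAV in saline without surfactant sticks to plastic and can lose activity. Retire the tube, as injecting extra won't reliably compensate.
3. A clogged or leaking injector is much less likely across five mice, but watch that the meniscus moves next time.

Borrow or order fresh stock and inject two or three mice at your spring volume, waiting the usual interval before committing a cohort. If cortical Cre is still faint, check delivery. If it is strong but the pons is empty, check the new stock's titer and serotype.

When the virus arrives, freeze it undiluted at −80 °C in single-day aliquots of about 5 µL in low-binding tubes. Record those five mice as technical failures, and warn anyone else using that tube.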